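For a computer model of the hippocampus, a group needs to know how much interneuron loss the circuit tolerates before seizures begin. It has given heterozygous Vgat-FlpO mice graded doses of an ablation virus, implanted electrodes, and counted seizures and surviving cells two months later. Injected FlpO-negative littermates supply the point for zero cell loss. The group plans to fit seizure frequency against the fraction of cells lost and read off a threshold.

Question 1. Which point on the curve is most likely to mislead?

The zero point is, because it comes from a different genotype. Operated Vgat-FlpO heterozygotes can seize with no ablation, sometimes about as often as mice weeks after ablation. A jump between zero and the lowest dose could therefore mimic a very low threshold.

Question 2. What should the group measure instead?

It should randomize carriers across doses of an inducible ablation, including an identically operated, unablated group. After two weeks of recovery, it should record at least a week of continuous baseline video-EEG, then continue through ablation and at least four more weeks. For each week, it should plot each dose's mean change in frequency, minus the unablated carriers' change, against cell loss.

Question 3. When could that curve show a threshold for causing epilepsy?

It could do so only if adequately monitored carriers are seizure-free without ablation. Otherwise it describes worsening at most. Evidence on this susceptibility is sparse, so the group must check its own colony.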